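What goes down the sink before you take a reading? Soil scientists separate minerals in a dense salt solution, then rinse the salt away. Organic carbon goes too, probably because particles disperse and organic matter dissolves. Soils lose different amounts, so the comparison between them shifts.

Worm biologists spin debris out of detergent-free homogenates, and membrane proteins go down with it. If a mutant sends more of a protein into that pellet, the protein looks scarce, even beside a perfect loading control. In each case, preparation takes an unequal bite from the groups.

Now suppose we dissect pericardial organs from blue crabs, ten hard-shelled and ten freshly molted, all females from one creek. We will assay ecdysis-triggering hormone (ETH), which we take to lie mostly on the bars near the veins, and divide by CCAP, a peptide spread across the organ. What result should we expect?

Again, something gets left behind, and it needn't be a fair sample. The tissue remaining in the crab is our pellet, CCAP is our loading control, and molt stage is our genotype. If soft crabs lose their bars more often, expect the ratio to drop whether or not they secrete anything.

For blue crabs, that's a suspicion. In shore crabs, we know that ETH crowds into easily lost bars, that the organs turn very fragile around the molt, and that incomplete recovery can fake a depletion of about 95%. CCAP can't warn you, because it doesn't share ETH's restricted location.

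So take organs from one stage, trim the bars off some, and assay both sets. If trimming reproduces the stage difference, unscored organs can't demonstrate depletion. Inspect every organ before extraction, and compare only those with their bars intact.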